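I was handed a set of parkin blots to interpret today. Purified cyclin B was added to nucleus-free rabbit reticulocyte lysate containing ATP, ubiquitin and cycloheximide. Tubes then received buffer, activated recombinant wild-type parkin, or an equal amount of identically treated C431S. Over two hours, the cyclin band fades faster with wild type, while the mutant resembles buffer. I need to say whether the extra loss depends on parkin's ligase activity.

I would distrust this mutant in living cells, where it can lose transcriptional repression along with catalysis and either change could restore the band. Here the cyclin was supplied as finished protein, with no nuclei present and translation blocked. Repression cannot affect its abundance, and sending parkin out of the nucleus would have no meaning.

I will use the ordinary comparison. I will normalize each series to time zero, fit decay rates and compare them across replicates. If the difference holds, I will report that the extra loss requires parkin's ligase activity.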